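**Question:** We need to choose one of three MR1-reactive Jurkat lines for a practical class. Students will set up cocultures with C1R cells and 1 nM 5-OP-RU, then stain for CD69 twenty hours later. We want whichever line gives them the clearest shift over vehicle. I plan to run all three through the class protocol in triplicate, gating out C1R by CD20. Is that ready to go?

**Best answer:** You are comparing stimulated cells at one late endpoint, and early events can leave no trace by then. Small fibrin clots, for instance, can block vessels in a rat's brain and be gone the following day. With CD69, weaker receptors catch up overnight, so anyone seeking their relative sensitivity should read at about four hours.

That does harm only when the late value stands in for something earlier. Yours is exactly the value you need, because the students will see twenty-hour staining. Your lines may well converge, but then they will serve the class equally well. Run the plan as written, and take the line with the clearest separation from vehicle at twenty hours.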